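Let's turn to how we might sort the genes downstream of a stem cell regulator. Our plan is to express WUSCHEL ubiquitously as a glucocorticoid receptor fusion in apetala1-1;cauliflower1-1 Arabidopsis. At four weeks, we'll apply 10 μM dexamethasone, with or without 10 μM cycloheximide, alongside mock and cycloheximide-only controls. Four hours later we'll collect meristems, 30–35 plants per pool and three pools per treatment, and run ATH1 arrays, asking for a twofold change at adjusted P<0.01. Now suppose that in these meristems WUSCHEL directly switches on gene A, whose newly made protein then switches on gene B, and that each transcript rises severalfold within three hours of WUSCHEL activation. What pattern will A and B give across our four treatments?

The WUSCHEL fusion is already present before treatment, held in the cytoplasm. Dexamethasone releases it to the nucleus without new translation, so it can activate A even when cycloheximide is present. A's transcript then accumulates but yields little protein, which breaks the link to B. Both responses occur within three hours, so a four-hour harvest is suitable.

One concern is cycloheximide itself, which can raise or stabilise transcripts and might block translation incompletely. The cycloheximide-only arm accounts for its own effects, unless these are large enough to saturate A's expression, and nothing suggests that here. Leakage would have to supply enough A protein to raise B twofold. A 10 μM treatment is a usual working dose, so a small residual response is more plausible than full induction.

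Another concern is that apetala1;cauliflower meristems may respond differently from wild-type ones. That bears on how widely the targets can be generalised, but cannot change this prediction, because the pathway is supposed to operate in these very meristems and all four treatments share the background.

Gene A should therefore be at baseline in mock, severalfold higher with dexamethasone, near baseline with cycloheximide alone, and severalfold higher with both drugs. Gene B should rise with dexamethasone alone and remain near baseline in the other three. Comparing dexamethasone with mock should identify both genes, while comparing both drugs with cycloheximide alone should identify only A, correctly classing A as direct and B as indirect.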